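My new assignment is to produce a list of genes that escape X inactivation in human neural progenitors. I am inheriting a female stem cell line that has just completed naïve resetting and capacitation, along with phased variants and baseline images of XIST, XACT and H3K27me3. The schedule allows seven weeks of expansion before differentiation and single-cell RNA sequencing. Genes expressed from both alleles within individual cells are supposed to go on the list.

An eroding X also gives expression from both alleles, so my list could fill with genes that simply reactivated in the dish. I have to prevent that before sequencing.

I'll bank cells now and expand in E8. Prolonging Wnt inhibition with XAV939, Activin A and FGF2 sounds protective, but seven weeks in that medium could cost me all XIST expression. E8 merely postpones erosion, so I'll shorten the schedule too. Its advantage isn't established across lines, which justifies splitting off a small comparison culture.

Around week three and before differentiation, I'll repeat the imaging. Nuclei with XIST over an H3K27me3 domain pass, even with biallelic XACT, which can survive recent inactivation. Those with biallelic XACT and neither domain are eroded. If their share grows steadily, I'll restart from the bank.

In the progenitors, I'll call escape only in cells where normally silenced genes are monoallelic. I must also determine which X is silent in each cell, because I can't assume that the choice was random.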